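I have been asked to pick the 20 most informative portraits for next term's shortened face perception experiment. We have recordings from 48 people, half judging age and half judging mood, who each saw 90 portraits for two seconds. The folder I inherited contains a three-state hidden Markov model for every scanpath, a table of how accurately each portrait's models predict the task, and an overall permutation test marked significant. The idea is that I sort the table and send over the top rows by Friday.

Before ranking anything, I need to know whether this table survives refitting. Each model began from random values, and a handful of fixations constrains it poorly. Another seed could reorder the portraits and remove the overall significance, even with 90 of them averaged. The existing test cannot warn me, because every permutation reused the same fits.

So the main job is to write down ten seeds now and rebuild every model under each, always with three states ordered by the same rule.

With just 48 scanpaths per classifier, I will start from the first principal component of the parameters and let only nested cross-validation add more. I will cross-validate every portrait under every seed, estimating scaling, components and classifier from the training fold, with both tasks scaled together.

Next I will reassign task labels among people 2,000 times and redo that cross-validation, reusing the reassignments for all seeds. These runs should average about 50%. Anything much higher sends me looking for leakage, which surplus features would magnify.

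My report will list each seed's mean accuracy, median accuracy, shuffled baseline and p-value. The median may be steadier, but it needs its own null distribution, which can centre above 50%.

For one verdict, I can average over portraits and seeds and calculate p = (1 + b)/2,001, where b counts shuffled averages at least as high as mine. That pooling is reasonable but unvalidated, so the individual rows stay. I will add seeds until their standard deviation divided by the square root of their number is small beside the margin over chance.

If significance comes and goes, I will call it fragile and advise against shortlisting on this basis. Taking each portrait's best seed would merely reward luck. If results and rankings hold, I will send a provisional list for confirmation in new participants. Either way, I will compare fixation counts and durations, which may reveal task effects the classifier misses.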